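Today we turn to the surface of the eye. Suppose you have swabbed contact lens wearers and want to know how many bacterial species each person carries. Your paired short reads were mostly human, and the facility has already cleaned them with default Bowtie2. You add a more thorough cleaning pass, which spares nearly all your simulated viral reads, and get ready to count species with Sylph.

Now, that extra pass may decide your answer. Very-sensitive-local alignment with unpaired mates can erase about two-thirds of detected species, even from cleaned reads. Viral simulations won't warn you, and composition hardly shifts, because mainly rare species go. So filter your actual swabs both ways, default and sensitive, against one reference. Profile them identically and compute 1 − (sensitive count / default count) per swab. My figure comes from noses, so eyes need their own measurement. Report both counts, since we don't know whether the vanished species were real.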